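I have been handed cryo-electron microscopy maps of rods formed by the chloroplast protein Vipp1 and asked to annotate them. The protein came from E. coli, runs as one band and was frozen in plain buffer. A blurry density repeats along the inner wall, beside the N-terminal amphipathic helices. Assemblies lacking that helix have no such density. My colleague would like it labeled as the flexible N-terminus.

A repeating density arises whenever something occupies the same position in many averaged subunits, whether or not it belongs to the polypeptide. These helices met bacterial membranes during expression, and lipid bound there could have stayed on through salt washes and columns. It would share the rod's symmetry and be lost with the helix. The mutant therefore cannot settle my label, and neither can the gel.

My priority is to get leftover material from both batches. I will extract each with chloroform and methanol beside a buffer blank, then request mass spectrometry for phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and detergent. Phosphorus in the washed organic layer, calibrated with standards and corrected for spike recovery, will tell me roughly how much lipid each subunit carries.

If there is some, I will try a CHAPS wash on immobilized protein, remove the detergent and verify both lipid loss and intact rods before freezing new grids. Density that disappears and returns with added lipid would strongly support cargo. I have no chemical evidence yet, so today it stays unassigned.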